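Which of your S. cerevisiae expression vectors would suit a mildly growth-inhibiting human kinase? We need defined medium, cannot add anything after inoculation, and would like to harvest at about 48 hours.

I don't supply vectors myself, but the type I'd choose is a 2-micron URA3 plasmid with the SSA1 promoter. Its expression rises by itself as glucose runs out and builds to about 48 hours, so much of the biomass forms before the kinase accumulates. ADH2 is the usual choice and is strong in cells grown on ethanol, but it can stay weak after a glucose batch in minimal medium. A backbone such as pRS426 with the SSA1 promoter, your tagged kinase and a CYC1 terminator would do, and Addgene is a good place to look for parts.

SSA1 also responds to stress and its yield with your kinase is uncertain, so check for early leakage and compare it with HXT7, which peaks nearer 24 hours.

For a first run, I'd use these conditions:

- Choose a ura3 host that respires well, ideally a protease-deficient one such as BJ5464 if you are purifying the protein.
- Keep expression low in the starter by using uracil dropout with 4% glucose, and use it before it saturates.
- Inoculate at an OD600 of 0.1 into dropout medium with 1 to 2% glucose and double-strength supplements, buffered near pH 6 with 50 to 100 mM MES or succinate.
- Shake at 30 °C in baffled flasks no more than a fifth full, because expression continues during growth on ethanol and needs oxygen.
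- Confirm with a test strip that glucose is gone by about 24 hours, and blot soluble and total protein in early growth and at 24, 36 and 48 hours.

If you already have a GAL1 vector such as pYES2, a good alternative is to include about 0.5% glucose and 2% galactose from the start. The cells induce as the glucose runs down, provided the strain grows well on galactose. This is also my fallback if SSA1 leaks or yields are poor. If transformants are sick even on glucose, move the cassette to a CEN plasmid or integrate it to reduce leaky expression. I'd avoid strong constitutive promoters such as TDH3 and TEF1, which would select for low expressers throughout the run.

A kinase-dead version run alongside will show whether activity causes the inhibition. If it does, coexpressing a suitable phosphatase can help, provided you don't need the kinase phosphorylated at harvest.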